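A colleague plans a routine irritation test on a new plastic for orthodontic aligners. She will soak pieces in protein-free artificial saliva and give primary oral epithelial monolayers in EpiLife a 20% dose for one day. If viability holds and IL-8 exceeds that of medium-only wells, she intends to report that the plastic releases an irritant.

This plan could fail a plastic that releases nothing. Across 5–20%, her saliva alone progressively increases IL-8 in these cells, by up to about 15-fold, and leaves viability intact.

She should switch to 3D EpiOral if she can, because it shows no consistent IL-8 increase from saliva. Either way, she should first titrate plastic-free saliva on every endpoint, verify that an inducer still works in it, and use the results to choose model, recipe and concentration jointly. Approve the test once each extract is compared with a blank containing equal saliva.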